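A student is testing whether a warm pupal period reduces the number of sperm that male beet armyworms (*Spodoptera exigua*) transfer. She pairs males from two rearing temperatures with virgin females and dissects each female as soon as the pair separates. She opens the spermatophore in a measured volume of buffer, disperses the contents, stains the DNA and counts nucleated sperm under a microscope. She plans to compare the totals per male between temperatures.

**1. When does taking a spermatophore from the female make a result ambiguous?**

It does so when you ask which sex supplied a protein or cleaved it, because her secretions may persist through rinsing. For those questions, separate the pair after five minutes of mating and let the male finish the spermatophore by himself, as this species can. Freeze it promptly, since cleavage can still occur, apparently through his own proteases.

**2. Does that ambiguity affect this student's measurement?**

No. She is counting sperm cells, and the females were virgins, so every sperm came from the male being tested. Female proteins on the spermatophore add nothing to the count. Interrupting copulation would also replace the natural transfer she wants to measure with one that may not be equivalent.

**3. How should she proceed?**

She should keep her protocol, dissecting immediately so that sperm have little time to leave for storage. She should count coded samples, multiply each concentration by the suspension volume and any dilution factor, and compare temperatures with each male as one replicate.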